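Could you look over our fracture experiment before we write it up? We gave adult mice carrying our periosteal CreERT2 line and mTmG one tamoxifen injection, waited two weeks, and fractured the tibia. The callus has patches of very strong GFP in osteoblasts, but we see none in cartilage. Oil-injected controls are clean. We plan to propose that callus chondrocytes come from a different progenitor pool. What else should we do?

Hold that proposal until you have tried another reporter. Following one injection, Rosa26 alleles can vary tenfold or more in the number of cells they mark, regardless of brightness. Your controls exclude leak, but say nothing about missed progenitors.

1. Breed driver heterozygotes to R26R-EYFP/mTmG animals, and give driver-positive offspring of both reporter types identical injections.
2. Digest periosteum from some before injury. Calculate labeled cells over live cells by flow, then the EYFP-to-mTmG ratio for each of several litters. The ranking is unknown for your line.
3. Fracture the others and scan thick callus sections stained for GFP and SOX9. The antibody also boosts EYFP. For each allele, express labeled chondrocytes as a share of all labeled cells. This comparison matters most.
4. If cartilage is labeled, confirm with collagen II and verify which cells expressed the driver at injection.

Treat the labeled fraction of cartilage as a minimum, with other sources still possible. If you must publish now, describe cartilage labeling as undetected and explain that incomplete recombination leaves its origin open.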